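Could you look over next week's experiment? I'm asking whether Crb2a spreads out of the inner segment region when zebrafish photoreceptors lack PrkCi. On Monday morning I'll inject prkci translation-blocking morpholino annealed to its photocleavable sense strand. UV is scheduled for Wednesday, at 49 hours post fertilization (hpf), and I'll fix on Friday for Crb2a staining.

Bring the UV forward to Tuesday afternoon, around 30 hpf, for no less than 20 minutes. Wednesday risks a misleading negative, since activation from about 42 hpf shows little effect at 4 days, though that hasn't been rigorously tested. Tuesday's exposure shrinks the apical fraction by over half and sacrifices roughly three rods in four, so cut plenty of sections. Hold back injected siblings without UV for comparison. On Friday, fix enough larvae to stain for PrkCi too, and accept unchanged Crb2a only where the kinase has been lost.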